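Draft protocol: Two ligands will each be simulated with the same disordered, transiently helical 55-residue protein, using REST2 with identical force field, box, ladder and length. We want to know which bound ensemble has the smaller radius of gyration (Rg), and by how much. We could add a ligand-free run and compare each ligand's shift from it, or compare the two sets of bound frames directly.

Comments: Sorting frames by contact raises the question of whether the remainder is a fair baseline. Unbound frames can be about 1 Å too expanded, probably because ligands capture compact shapes, so claims that a ligand changes size or helicity need a matched ligand-free run.

That bias may well arise here, but you ask only how two bound ensembles differ. Unbound frames never enter the calculation, and a shared ligand-free value would cancel on subtraction. Take the direct route.

1. In each unscaled replica, keep frames with protein–ligand heavy-atom contacts within 6 Å.
2. Calculate each mean Rg and its blocking error.
3. Subtract the means, combine the errors in quadrature, and name the smaller ensemble if the difference clearly exceeds that error.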